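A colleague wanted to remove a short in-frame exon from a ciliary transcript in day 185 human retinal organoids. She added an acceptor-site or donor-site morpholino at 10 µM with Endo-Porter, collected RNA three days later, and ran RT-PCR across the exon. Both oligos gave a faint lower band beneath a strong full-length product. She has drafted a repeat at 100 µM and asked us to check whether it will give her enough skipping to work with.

The repeat should stay near 10 µM and run for at least four weeks. A three-day harvest suits monolayers, where skipping tends to peak within a week. In mature organoids it can keep building, to roughly a third of transcripts a month after one dose, or over half with weekly doses. Her faint bands are compatible with useful oligos. Going to 100 µM might strengthen them, but toxicity can begin around 25 µM.

We recommend this sequence.

1. Rank the two oligos in a short concentration series. They may separate only at toxic concentrations, which should be used for ranking alone.
2. Measure lactate dehydrogenase release in that series. Choose a working concentration that leaves release near the untreated level, however faint the early band.
3. Run the decisive comparison, which is one dose against four weekly doses, each with a matched control oligo. Harvest weekly and log medium changes, since they determine how long a single dose stays available.
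4. Calculate percent skipping as 100 × skipped / (skipped + full-length). Compare with controls of the same age, because inclusion shifts during development.
5. If week four is highest, the peak has not been located, so sample later if it matters. If skipping is too low, add weeks or doses before increasing the concentration.
6. Confirm by quantitative PCR for the exon-containing transcript. Its percentage loss should roughly equal percent skipping, provided baseline inclusion is nearly complete and total transcript is steady.
7. Examine phenotypes late, and measure total transcript and protein too. An in-frame skip can lower protein, so blaming the exon itself requires comparison with a knockdown of all isoforms.

The evidence for this slow rise is narrow and stops at four weeks. Her weekly harvests will show whether it holds for her exon and cell line.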